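The anchored protein OmpA can survive when bacteria are treated with protease, suggesting that only their surface was digested. Yet a leaky envelope lets the enzyme destroy internal proteins, which are then wrongly scored as exposed. OmpA misses the damage, possibly because it is harder to reach.

Polyvinyl alcohol nanofibers likewise look sound after a water wash, although the adhesion peptide blended into them has escaped. An initial soak in strong alkali retains it, for unknown reasons. In each case, a durable survivor conceals an unintended loss.

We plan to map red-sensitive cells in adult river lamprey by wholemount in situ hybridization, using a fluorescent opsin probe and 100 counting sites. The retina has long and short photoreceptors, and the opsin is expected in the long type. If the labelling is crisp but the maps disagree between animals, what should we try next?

Notice that the objects being counted must first endure a treatment meant for something else. Whatever is least secure tends to go, and the remainder can look excellent.

| Role | Bacteria | Fibers | Retina |
|---|---|---|---|
| Treatment | Protease | Water | Hybridization |
| At risk | Soluble internal protein | Peptide | Photoreceptors |
| False comfort | OmpA | Intact mesh | Crisp labelling |

The mechanisms differ, but the pattern predicts low densities and misplaced peaks, easily mistaken for individual variation. More counting sites cannot recover absent cells, and the fibers' protective soak has no established equivalent here.

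In damselfish, hybridized wholemounts can give low, distorted cone maps, probably through cell loss. For lamprey this is a suspicion, so test it next. Hybridize one oriented eye to verify that the opsin marks all long photoreceptors and no others. Fix its partner without hybridizing, and count long cells at about 200 systematic random sites. Divide labelled density by morphological density in each region. Ratios below one would suggest loss or failed labelling, although shrinkage can hide either. If the identity holds, read the peaks from the unhybridized map.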